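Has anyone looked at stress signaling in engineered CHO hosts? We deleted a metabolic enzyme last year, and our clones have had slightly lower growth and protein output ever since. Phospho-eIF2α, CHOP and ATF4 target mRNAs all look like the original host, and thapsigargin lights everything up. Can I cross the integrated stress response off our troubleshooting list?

Not yet. Adapted cells can sustain a weak response that none of those markers reveals, and thapsigargin says little about sensitivity to small changes.

Try an ATF4 translation reporter, with red fluorescence controlled by ATF4's two upstream open reading frames and GFP expressed from another copy of the same promoter. Transduce host and clones below 50% and sort them the same way. Run at least 5,000 single cells per sample through a cytometer on four days, with and without the inhibitor ISRIB. Titrate around 500 nM for 24 hours. Normalize each sample's median per-cell red/GFP to the same day's vehicle-treated host.

You are looking for values consistently above 1 across clones that drop with both ISRIB and re-expressed, blue-tagged enzyme, compared with tag alone. Make sure lower GFP isn't driving the ratio, and compare the ISRIB effect with that in the host. The supporting evidence is narrow, so confirm reporter induction with thapsigargin in your CHO cells. Check output and growth under longer ISRIB treatment too, since either could have another cause.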